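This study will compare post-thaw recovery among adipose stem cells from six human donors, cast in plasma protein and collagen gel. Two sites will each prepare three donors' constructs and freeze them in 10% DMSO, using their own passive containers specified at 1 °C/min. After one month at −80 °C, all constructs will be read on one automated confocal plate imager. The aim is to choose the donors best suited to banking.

Ranking donors on 24-hour viability could pass poor recoverers, and a later ranking could credit donors with a difference that goes with the site's container. Equally rated containers can be about threefold apart in cooling time. Constructs from the faster kind appear just as viable initially, but at 96 hours show about three times the dead fraction and a quarter of the IL-8.

**Equipment.** Before freezing study material, each site will log repeated runs with a medium-filled dummy vial in a full container. A consistent interval of about 30 minutes or somewhat longer from −10 to −40 °C will qualify it for a 96-hour pilot. A much shorter interval will trigger a pilot with one batch divided between that container and a slower one, as cooling rate has not been separated from batch effects as the explanation. The site will switch if the slower container performs better and retain its own if both perform well. Failure in both will prompt a review of storage temperature or cryoprotectant.

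**Handling.** Pieces about 1 cm across will be seeded at 1.2 × 10⁵ cells/mL of gel and cultured for 72 hours. After 20 minutes at about 5 °C in medium with 10% DMSO inside the container, they will be frozen and kept at −80 °C. Each will be thawed to 37 °C, washed in phosphate buffer and cultured in 2 mL of medium.

**Measurements.** At 24 and 96 hours, the imager will acquire ten Z-stack fields per piece. Dead fraction will be TO-PRO-3 nuclei divided by Hoechst 33342 nuclei. Cell number will be density multiplied by measured gel volume, which corrects for shrinkage. IL-8 and VEGF will be measured by ELISA.

**Decision.** Results will be compared with unfrozen constructs of the same batch and reported by site and container. Matching unfrozen levels is not required. Donors will be selected from those showing a stable dead fraction, increasing cell number and accumulating secretion through 96 hours.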